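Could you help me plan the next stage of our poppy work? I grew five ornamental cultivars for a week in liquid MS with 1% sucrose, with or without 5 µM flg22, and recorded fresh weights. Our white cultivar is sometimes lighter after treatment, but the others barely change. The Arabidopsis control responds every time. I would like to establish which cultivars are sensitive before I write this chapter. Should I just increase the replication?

Adding replicates is the normal answer to a patchy effect, but here it would repeat a condition that may be hiding the response. The 1% sucrose used for Arabidopsis can mask inhibition in poppy and make similarly responsive cultivars look different. Because Arabidopsis responds even with sugar present, it tells you only that your flg22 is good. I would put the effort into a sucrose-free rerun.

Start with a pilot on the white cultivar and one apparent nonresponder. Give the seeds two to five days on solid MS, which may still contain sucrose. Then transfer them to 24-well plates with 500 µL per well of liquid MS plus vitamins, pH 5.7. Each cultivar needs water and 5 µM flg22 treatments at both 0% and 1% sucrose, with eight or more seedlings per group.

Use one MS strength throughout and leave all wells unrefreshed. The support for the sugar effect is still narrow, and this keeps other differences from confusing your check of it.

Weigh after five to seven days at 23–25 °C with 16 hours of light daily, and repeat independently. Within each cultivar, medium, and run, percent inhibition is 100 × (1 − mean treated weight / mean mock weight). Look for a reduction of roughly a quarter without sucrose, rather than the stronger stunting you see in Arabidopsis.

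Provided the sugar-free controls are healthy and the inhibition repeats, retest all five cultivars that way. Any differences that vanish belong in your chapter as medium-dependent effects. For a cultivar that remains unaffected, check the reactive oxygen burst with luminol on leaf discs or Amplex Red on roots before you label it insensitive. Avoid luminol on whole seedlings, which can give a false negative.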